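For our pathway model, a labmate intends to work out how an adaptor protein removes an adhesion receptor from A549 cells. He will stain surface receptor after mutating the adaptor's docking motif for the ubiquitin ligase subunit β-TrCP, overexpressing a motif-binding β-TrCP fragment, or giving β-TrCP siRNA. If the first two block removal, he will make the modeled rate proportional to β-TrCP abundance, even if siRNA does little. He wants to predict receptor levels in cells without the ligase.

That prediction would rest on a condition he never creates. Mutant and fragment both interfere with one motif while the cell's own ligase remains, and siRNA only lowers its amount. None of this justifies a proportional rate.

Dropping the ligase from the model would be premature too. The HIV-1 protein Vpu keeps opposing tetherin in siRNA-treated 293T cells, although complete β-TrCP loss reduces it to near its motif mutant in 293FT cells. Outcomes are not uniform across laboratories, and his adaptor could go either way, so he needs his own measurement.

If removal survives verified knockdown of both β-TrCP1 and β-TrCP2, he should first try deleting both, with an add-back arm. In each background, he should calculate removal as 1 − (signal with adaptor ÷ signal without), for normal and mutant adaptor. The difference between the two is the motif's contribution. He should assign to the ligase only the share of that contribution that deletion removes and add-back restores, and keep the remainder as a separate term.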